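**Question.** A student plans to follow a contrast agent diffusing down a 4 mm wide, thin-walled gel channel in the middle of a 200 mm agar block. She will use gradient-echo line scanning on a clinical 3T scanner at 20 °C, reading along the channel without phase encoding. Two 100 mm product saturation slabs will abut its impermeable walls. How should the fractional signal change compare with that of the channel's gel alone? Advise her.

**Model answer.** The design isolates a small source by suppressing large neighbours, with no later means of telling their signals apart. It therefore depends on the sharpness of the suppression boundary. Finite RF pulses have sloping profiles, and for a fixed pulse shape, doubling the selected thickness doubles the length of the slope.

Agar just inside each slab will probably keep some signal, while the channel may lose some. As the agent cannot reach the outer agar, that material supplies a constant background. The fractional change should thus be too small, leading her to underestimate concentration.

The size of the error cannot be deduced from the prescription. In human 7T line scanning, a +4 mm gap gives about 7–9 mm on some set-ups, while others require overlap for the same width. Similar broadening is a reasonable suspicion on her scanner.

She should test it with phase-encoded images at the experimental timing, with and without saturation. Starting at +4 mm or just above, she should decrease the gap, recording width, centre signal and the fraction of signal outside the channel. Overlap is worth pursuing only while enough channel signal survives. If no setting is both narrow and bright enough, she should define the line with thin, sharp bands and remove the distant agar with thick ones. That arrangement can reach about 4 mm at 7T, and she should image it to confirm its width at 3T.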